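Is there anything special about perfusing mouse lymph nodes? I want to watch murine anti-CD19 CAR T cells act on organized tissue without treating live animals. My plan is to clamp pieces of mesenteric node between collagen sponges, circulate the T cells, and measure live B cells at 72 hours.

Yes, the mount needs changing. Nodes held in sponges shed lymphocytes into the stream and survive poorly. Encase the pieces in 0.5% agarose at 40 °C instead, and perfuse once it firms up.

Add your cells to the medium the next day. Agarose looks impassable on paper, yet enough CAR T cells arrive to deplete B cells within about 48 hours, though they remain sparse.

I am extrapolating from a little human evidence, so verify retention and viability in mouse tissue, and measure depletion against pieces receiving untransduced T cells.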